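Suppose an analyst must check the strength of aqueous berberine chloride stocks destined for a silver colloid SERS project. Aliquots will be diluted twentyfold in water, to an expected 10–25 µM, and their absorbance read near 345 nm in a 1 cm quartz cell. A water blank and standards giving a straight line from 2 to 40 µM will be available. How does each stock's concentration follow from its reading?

Begin with how the reading arises. Each thin layer of solution absorbs a fraction of the light proportional to its berberine concentration c. Integrating over the path length l gives A = εlc, where ε is the molar absorptivity. Allowing for a small offset b, the standards follow A = mc + b. Since the slope m is constant and positive over their range, each absorbance corresponds to one concentration.

That last step can fail in colloid SERS. When berberine is mixed with hydroxylamine-reduced silver and no aggregating agent, its signal peaks near 1 µM and is weaker at 10–100 µM, so an intensity can have two solutions. Here, however, the cell holds only berberine and water. There is no enhancing colloid for it to alter, and the later use of the stocks has no bearing on their absorbance.

The ordinary calculation therefore applies. Zero on the blank, fit the standards, and calculate c = (A − b)/m for each aliquot. For readings within the calibrated range, report 20c as the stock concentration. No search for a signal maximum is needed.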